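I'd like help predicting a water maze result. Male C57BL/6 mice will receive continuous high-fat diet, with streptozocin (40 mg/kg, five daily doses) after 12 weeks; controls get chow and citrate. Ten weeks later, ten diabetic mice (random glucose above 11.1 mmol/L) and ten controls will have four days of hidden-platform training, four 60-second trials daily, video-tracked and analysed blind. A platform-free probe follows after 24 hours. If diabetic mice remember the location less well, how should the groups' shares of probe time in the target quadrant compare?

Quadrant share records where a mouse spends its swimming time. With no memory of the location, the expected share is about 25%, while a mouse that remembers concentrates its search and scores higher.

Obesity and diabetes could slow swimming, which would lengthen escape latency even with intact memory. A share of probe time is much less sensitive, because a slow mouse that knows the location still stays near it. As a rough example, taking two extra seconds to arrive in a 60-second probe, then spending half the remaining time in the quadrant, costs under two percentage points. A substantial gap would require marked slowing or prolonged floating, both evident in the tracks.

Poor eyesight could also flatten the preference by hiding the room cues. However, that requires enough visual loss to obscure large, high-contrast shapes. Ten weeks of this diabetes model in pigmented C57BL/6 mice is more likely to produce subtle retinal changes, so vision is an unlikely explanation. If memory were unaffected, both groups should therefore show a similar target preference, even if the diabetic mice swam somewhat more slowly.

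If the diabetic mice remember less well, they should spend a smaller share of probe time in the target quadrant than controls, closer to the 25% chance level. Rough illustrative values are 35 to 45% for controls and 25 to 33% for diabetic mice, with the actual gap depending on the severity of the deficit.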